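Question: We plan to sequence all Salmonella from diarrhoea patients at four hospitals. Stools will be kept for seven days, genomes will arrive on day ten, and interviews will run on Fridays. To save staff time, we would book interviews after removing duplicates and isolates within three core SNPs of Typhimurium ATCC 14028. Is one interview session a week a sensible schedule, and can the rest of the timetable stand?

Best answer: Before counting sessions, look at who gets booked. You are treating identity with a common reference as proof that a result arose at the bench. Yet widely shared cultures can have relatives at large that look just the same. One possible explanation is that they get out often and seldom persist long enough to diverge.

This lineage turns up in real infections. Your timetable would omit those patients, lose their food histories, and destroy their stools three days before you knew you needed them.

A match to ATCC 14028 proves neither contamination nor laboratory exposure, so keep these patients as provisional cases and book them. They generally make up less than one percent of Salmonella isolates, so they should add little to Fridays. Ask about food, animals, laboratory work, practical classes, household contacts and transporting biological waste.

Keep stools until the genomes have been reviewed. When a match appears, allow time to reculture the original or, preferably, have a fresh specimen tested independently. Resequencing the isolate can't exclude earlier contamination. That same week, obtain control-strain records from every laboratory involved, and check the assembly for engineered markers or newly acquired natural plasmids and prophages. Remove a patient only if independent evidence points to contamination.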